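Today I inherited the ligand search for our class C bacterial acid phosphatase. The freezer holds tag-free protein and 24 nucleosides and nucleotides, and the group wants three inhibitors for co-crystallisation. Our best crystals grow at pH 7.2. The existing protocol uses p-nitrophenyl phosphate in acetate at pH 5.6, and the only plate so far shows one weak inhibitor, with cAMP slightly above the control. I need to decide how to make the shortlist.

I cannot reject anything from that plate yet. It tells me what happens where the enzyme is fastest, but a ligand that stimulates in acid can inhibit at pH 8. I will therefore run all 24 at pH 5.6, at pH 8 and at the crystallisation pH of 7.2, using phosphate-free buffers with matched salt, magnesium and detergent.

Starting from 15 nM enzyme and 1 mM substrate, I will establish linear time courses, extending the slow ones as needed. Compounds go in at 100 µM, with replicates. I will quench 60 µL samples in 100 µL of 3 M NaOH, read at 405 nm, subtract enzyme-free blanks and divide by the vehicle rate for that pH.

Reproducible inhibition in any condition keeps a compound on my list, and cAMP gets a dose series in all three. Reversal has too little evidence behind it for me to guess where a crossover lies, so pH 7.2 needs its own measurement. I will confirm hits kinetically and in a second buffer, remembering that inhibition does not guarantee crystals.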